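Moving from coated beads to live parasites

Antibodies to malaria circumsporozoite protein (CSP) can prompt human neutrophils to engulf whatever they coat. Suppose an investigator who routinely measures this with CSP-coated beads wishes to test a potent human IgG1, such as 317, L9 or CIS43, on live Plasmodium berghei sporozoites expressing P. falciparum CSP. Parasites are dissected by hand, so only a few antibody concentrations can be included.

The customary shortcut is to reuse the concentrations that work on beads, but this overestimates what parasites need. Bead uptake is mostly gone below 100 ng/mL, while sporozoites spun together with neutrophils are taken up robustly at 5 ng/mL. Whether the target or its handling is responsible remains unsettled. Beads are therefore useful for ranking antibodies, but unsuitable for setting parasite doses. Begin the live assay at 5 ng/mL, verify that uptake clearly exceeds a matched Fc-silent N297G control, and then titrate both upward and downward.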